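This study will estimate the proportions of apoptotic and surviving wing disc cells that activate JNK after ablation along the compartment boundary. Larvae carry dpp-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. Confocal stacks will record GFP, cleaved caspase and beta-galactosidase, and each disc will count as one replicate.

We will first fix the sampling schedule, starting with 6 h at 30 °C followed by 6 h at 18 °C to reveal reporter in both populations. Immediate dissection would precede most reporter induction, while a 16 h pulse plus recovery would deplete signal in dying cells and bias the proportions toward survivors. Because these timings have only qualitative support, we will check recoveries of 0, 6, 12 and 24 h against identically shifted controls lacking hid. If killing is extensive and only survivors stain, we will shorten the pulse before estimating proportions.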